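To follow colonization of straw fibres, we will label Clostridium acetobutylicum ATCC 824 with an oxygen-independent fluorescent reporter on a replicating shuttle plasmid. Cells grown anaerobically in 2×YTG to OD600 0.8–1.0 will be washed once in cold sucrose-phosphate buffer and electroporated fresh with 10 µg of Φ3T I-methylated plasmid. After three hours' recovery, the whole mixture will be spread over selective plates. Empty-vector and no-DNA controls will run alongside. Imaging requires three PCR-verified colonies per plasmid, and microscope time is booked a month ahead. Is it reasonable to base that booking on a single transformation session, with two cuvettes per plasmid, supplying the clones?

The main obstacle to transforming ATCC 824 is its Cac824I restriction system, which destroys unprotected plasmid. Your Φ3T I methylation protects those sites, so that obstacle is dealt with. Cell competence is the next concern, but actively growing anaerobic cultures, washed in cold sucrose-phosphate and pulsed fresh, are the usual material for this strain. A single wash limits handling, and three hours is a reasonable recovery before selection.

The question is then how much margin you have. Two cuvettes give you 20 µg per plasmid, and you are plating everything. Efficiency varies considerably between laboratories, and from memory it is commonly in the hundreds to thousands of transformants per microgram or better for methylated replicating vectors. Even at a pessimistic ten per microgram, you would have about 200 colonies when you need three. The plasmid only has to replicate, so there is no rare integration event to reduce that yield, and losing one cuvette to arcing would still leave plenty.

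Both cuvettes do share a cell preparation, so a bad culture or an oxygen leak could spoil them together. However, nothing in your plan makes that especially likely, and colonies appear within a few days, so you would know with weeks to spare. A toxic reporter could also suppress recovery, but the usual oxygen-independent reporters are generally tolerated in clostridia, and your empty vector would distinguish that problem from poor competence. The no-DNA plates and PCR cover the possibility of mistaking background growth for transformants.

The risk of finishing with fewer than three verified colonies per plasmid is low, so it is reasonable to book the microscope and run the single session as planned.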